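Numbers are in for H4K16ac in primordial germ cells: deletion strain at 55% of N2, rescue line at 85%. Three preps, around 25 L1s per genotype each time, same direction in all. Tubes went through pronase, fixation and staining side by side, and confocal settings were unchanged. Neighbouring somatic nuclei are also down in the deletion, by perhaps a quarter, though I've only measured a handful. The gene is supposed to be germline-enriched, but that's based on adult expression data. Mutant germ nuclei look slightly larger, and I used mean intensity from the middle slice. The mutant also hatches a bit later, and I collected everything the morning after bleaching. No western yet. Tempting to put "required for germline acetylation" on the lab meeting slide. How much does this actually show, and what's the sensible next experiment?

It shows reproducibly weaker staining with partial rescue, but neither germline specificity nor lost acetylation yet. Larger nuclei dilute mean intensity, later hatching means less time starved, and the somatic drop suggests a broader effect or poorer permeabilization. Strains can need quite different pronase times, so side-by-side tubes could leave one underdigested in every prep. I'd write "Reduced H4K16ac staining in mutant PGCs."

1. First, remeasure existing stacks, if they span whole nuclei, for background-subtracted total intensity in PGCs and somatic neighbours. Compare germ-to-soma ratios, with each prep as one replicate.
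2. Next, stain all three genotypes from one-hour hatch windows, at about 2 and 12 hours after hatching, co-staining total histone to control for antibody access. Check a drop from each tube every few minutes in pronase, and stop each when fragments and single cells start to increase.

If H4K16ac per histone stays low in age-matched animals, the loss is convincing, and a lower germ-to-soma ratio supports a germline bias. The western can wait, since whole L1s mostly report soma.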